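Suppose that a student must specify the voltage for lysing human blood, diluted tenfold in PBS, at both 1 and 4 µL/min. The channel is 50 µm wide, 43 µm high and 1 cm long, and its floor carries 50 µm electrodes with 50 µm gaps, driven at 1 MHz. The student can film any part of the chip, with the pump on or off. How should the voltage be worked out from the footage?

Planar electrodes produce a nonuniform field, so a cell's exposure depends on its path. A resting cell samples one place, whereas a moving cell crosses many electrodes. One threshold therefore need not predict the other. Indeed, on scant evidence, resting cells can survive on electrode centres while flowing cells lyse. The footage must be taken with the pump on.

Mean speed is v = Q/(wh), for flow rate Q, width w and height h, giving about 8 and 31 mm/s. Faster flow needs more voltage, so each speed needs its own measurement.

Cells that enter must exit, lyse or stay behind. An outlet that empties while the inlet stays populated therefore indicates lysis, provided that an effluent count with a power-off flush excludes trapping.

At each speed, confirm that cells exit for 10 seconds unpowered. Film both ends for up to 20 powered seconds, staying well below 55 °C, then confirm that cells return after switch-off. Try 16 to 20 Vpp, cooling between runs. A matched stopped run checks whether static testing agrees. Specify the lowest voltage that clears each flowing condition.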